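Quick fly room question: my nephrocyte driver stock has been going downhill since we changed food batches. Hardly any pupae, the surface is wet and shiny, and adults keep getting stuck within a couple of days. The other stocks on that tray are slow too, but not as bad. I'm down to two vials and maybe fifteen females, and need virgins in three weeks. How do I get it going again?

It sounds like the new food is too wet, probably with bacterial slime on top. Move the survivors today onto a different batch, borrowed if necessary, with a few grains of dry yeast and folded tissue pushed in as a perch. Avoid CO2, check you have males, and keep the vials on their sides at 25°C.

Flip every two days and keep every vial, including the originals. If slime returns on good food, or smells foul, the flies are carrying bacteria, so keep flipping and use antibiotic food for a generation.

Offspring should emerge in 10 to 12 days, but a second generation will be tight, so collect virgins from the first and hold them at 18°C, leaving some to breed. Request a backup stock now, and tell whoever makes the food.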